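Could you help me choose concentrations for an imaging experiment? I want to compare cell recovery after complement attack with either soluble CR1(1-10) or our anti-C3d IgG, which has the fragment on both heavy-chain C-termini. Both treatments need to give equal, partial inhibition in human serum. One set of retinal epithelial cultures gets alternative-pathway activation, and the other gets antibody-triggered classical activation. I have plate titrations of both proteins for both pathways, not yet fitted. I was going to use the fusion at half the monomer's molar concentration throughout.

Halving is a reasonable start for the classical cultures, but it would probably give you about three to six times too much fusion in the alternative-pathway cultures. There, expect the fusion to be roughly 6 to 12 times as potent as the monomer, probably because its paired CR1 units bind adjacent C3b molecules. You could mistake stronger inhibition for a special effect on recovery.

First, fit your titrations in moles of intact protein, treating serum dilution identically. Calculate R = IC50(monomer) / IC50(fusion) from the same plate for each pathway.

Next, choose a monomer concentration giving about half-maximal inhibition in each condition, and divide it by that pathway's R to get the starting fusion concentration. That will be roughly a sixth to a twelfth for the alternative pathway and a half for the classical. If your alternative-pathway R is only 1 to 3, check for clipping before continuing.

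Finally, bracket those concentrations on your cells and match them by C5b-9 deposition. Plate ratios may not transfer exactly, and C3d targeting could shift them.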